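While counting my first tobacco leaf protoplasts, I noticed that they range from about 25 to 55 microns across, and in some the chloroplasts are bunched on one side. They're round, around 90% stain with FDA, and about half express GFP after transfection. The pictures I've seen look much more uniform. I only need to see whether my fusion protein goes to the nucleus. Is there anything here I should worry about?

No, that sounds like a good prep. The size range is normal for tobacco leaf protoplasts, chloroplasts often bunch to one side after isolation and spinning, and published pictures tend to show the tidiest fields. Your viability and transfection are ample, so go ahead and image.

1. Choose intact cells with modest GFP, since heavy expression can distort localization.
2. Confirm the nucleus with Hoechst or a cotransfected red nuclear marker. It often hides among the chloroplasts, so focus through the cell.
3. Collect GFP at about 500 to 530 nm to exclude chlorophyll, checking background in untransfected cells.
4. Compare 20 to 30 cells with a free GFP control. GFP alone enters the nucleus too, so look for stronger nuclear enrichment with your fusion.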